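Seeing a wound gene strongly expressed in cotton seedlings, you might take it for a normally busy gene. If the seedlings were inoculated with Agrobacterium to deliver a reporter, however, the delivery itself raises that expression, and more so with some strains and surfactants.

You might likewise think that MC3T3-E1 bone precursor cells are always stressed, if you sampled them six hours after plating. Their stress signal comes from the replating, possibly through membrane stretch, and fades within a day. Both readings describe what the experimenter has just done to the cells.

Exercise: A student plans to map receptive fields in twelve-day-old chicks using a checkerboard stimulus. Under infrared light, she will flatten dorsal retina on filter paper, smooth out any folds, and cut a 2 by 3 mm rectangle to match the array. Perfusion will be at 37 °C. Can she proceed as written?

Solution: Cutting and flattening take the place of inoculation and replating, but this time the reaction lowers the reading. Injured bird retina can develop spreading depression, a travelling depolarisation that dampens responses far from its origin. She could get faint or missing receptive fields and blame the cells. Nor can she borrow the overnight rest used for cultures, since her preparation is good for hours.

She should change the piece first. In chick retina, corners tend to start these waves, although the evidence is observational. Working in oxygenated, high-magnesium Ringer, she should note where folds form and exclude those areas, even after they are smoothed out. She should cut 2–3 mm across, or less if necessary, and round every corner before transfer. If a milky front appears, she should look at its origin for a corner, fold or grip mark and correct that next time.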